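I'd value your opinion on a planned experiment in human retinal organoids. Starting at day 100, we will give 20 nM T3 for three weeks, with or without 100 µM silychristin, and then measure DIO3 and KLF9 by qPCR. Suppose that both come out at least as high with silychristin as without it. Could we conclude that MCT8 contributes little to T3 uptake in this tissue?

You would be reasoning backwards from an output that failed to fall to a supply step you hadn't measured. Outputs under several controls can hold steady, or even grow, while one supply route is substantially restricted.

Here the output is gene expression and the route is MCT8. In brain organoids, a similar regimen can raise these transcripts above T3 alone even while much less T3 leaves the medium. A deiodinase inhibitor raises them too. The silychristin increase has no known cause, and the evidence is narrow and doesn't exclude off-target effects. I can only suspect the same in retina, but if it holds, you would dismiss a transporter that matters.

Don't make lower expression your test of blockade. Check whether silychristin reduces T3 depletion in your own cultures. Add vehicle, organoid-free T3 wells and T3 with 30 µM iopanoic acid, giving inhibitors a 24-hour head start. Take medium at one fixed time, 48–72 hours after the final complete change, and calculate 1 − (T3 with organoids / T3 without). Confirm that size and apoptosis are comparable.

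Have 3,3′-T2 and 3′-T1 measured in the same LC-MS/MS run. If retina behaves like brain, both drugs should reduce depletion, but only iopanoic acid should raise T2 / (T2 + T1). That pattern would support a role for MCT8 in uptake, however high the transcripts were.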